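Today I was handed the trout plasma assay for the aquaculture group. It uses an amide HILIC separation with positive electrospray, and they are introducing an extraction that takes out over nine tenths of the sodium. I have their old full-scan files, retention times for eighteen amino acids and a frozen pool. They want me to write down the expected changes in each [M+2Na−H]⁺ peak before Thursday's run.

I cannot simply write "lower" eighteen times. Sodium supplies the adduct, but it also suppresses the spray, and suppression is probably the tighter limit. A smaller adduct share of a much larger signal can give a bigger peak.

I will extract m/z 226.95 to place sodium among the retention times. Polar amino acids behind it get "higher", early leucine, phenylalanine and tryptophan get "lower", and valine gets "possibly unchanged". This pattern has thin support, so I will test it on the trout pool by comparing absolute adduct areas with and without extraction.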